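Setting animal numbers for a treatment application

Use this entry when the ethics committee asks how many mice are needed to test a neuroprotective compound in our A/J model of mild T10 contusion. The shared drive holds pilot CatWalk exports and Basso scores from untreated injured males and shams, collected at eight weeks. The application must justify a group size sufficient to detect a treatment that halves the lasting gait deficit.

Most people start by powering the experiment to bring regularity index halfway back to 95%. However, A/J mice manage only about 50% without injury, so even a complete cure would miss that target.

1. **Base the calculation on girdle support.** It can register injury despite this strain's disorderly stepping and odd paw placement. Compute the percentage of analyzed time spent solely on two forepaws or solely on two hindpaws. Keep four-paw support as the secondary endpoint.
2. **Average three or more uninterrupted runs per animal.** The calculation needs variation between mice.
3. **Verify the injured-minus-sham gap in the pilot.** This endpoint is not widely validated. Check that Basso scores also show a deficit and that the gap survives speed adjustment, since slowness alone changes support.
4. **Halve that gap.** This is the treatment difference to detect, in whichever direction leads toward the shams.
5. **Request about 16 × (SD/difference)² mice per arm.** This provides 80% power at two-sided α = 0.05. If the halved gap were 0.8 SD, you would need about 25.
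6. **Include concurrent A/J shams.** They define what full recovery looks like.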